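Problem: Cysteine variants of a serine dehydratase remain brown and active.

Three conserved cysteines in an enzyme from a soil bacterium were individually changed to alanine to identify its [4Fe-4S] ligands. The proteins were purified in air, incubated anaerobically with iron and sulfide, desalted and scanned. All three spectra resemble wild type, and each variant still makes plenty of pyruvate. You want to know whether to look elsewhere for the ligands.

Every spectrum was taken after reconstitution, which can refill a site lacking one ligand and leave roughly two-thirds of the activity. Keep all three candidates. Scan fresh preparations straight after purification, with equal air exposure, and divide each variant's A410/A280 by the wild type's. Repeat after reconstitution. A deficit that disappears points to a weakened site. Then make the pairwise doubles and the triple, check folding, and look for progressive activity loss, using the triple as the candidate negative control. Evidence for such tolerance is sparse, so let these comparisons decide.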